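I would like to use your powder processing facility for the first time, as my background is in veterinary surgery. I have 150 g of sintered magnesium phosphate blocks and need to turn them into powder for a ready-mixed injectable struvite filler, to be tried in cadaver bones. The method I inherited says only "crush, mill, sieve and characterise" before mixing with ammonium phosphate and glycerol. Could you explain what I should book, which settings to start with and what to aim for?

Please book an induction and a supervised day covering the jaw crusher, planetary ball mill with zirconia jars, and sieve shaker. Add an hour each for laser diffraction (particle size) and X-ray diffraction (crystal phase). Aim for a median size of 10 to 20 µm. Much coarser powder blocks cannulas, while very fine powder in glycerol can set to dittmarite, a less hydrated mineral, instead of struvite, probably because less water gets in.

1. Crush the blocks to below 1 mm, using dust extraction. Hold back 100 g until the first portion works.
2. Mill the rest dry in a 250 ml jar with 200 g of 10 mm balls at 250 rpm, in five-minute runs with cooling pauses. Expect roughly 10 to 30 minutes.
3. Check the size in isopropanol after each run, since water reacts with the powder. If it cakes, ask about milling in ethanol.
4. Sieve through 63 µm and briefly remill anything left.
5. Confirm that the phase is farringtonite (trimagnesium phosphate), then store it airtight with desiccant.

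Grind and sieve the ammonium phosphate separately. If your method gives no proportions, try 5 g of powder, 2 g of diammonium phosphate and 2.5 g of anhydrous glycerol, adjusting until it passes through your intended cannula. If it stays stiff, mill a quarter of the powder to 3 to 4 µm in ethanol, dry it and blend it back. This eases flow but costs some struvite.

Before using bones, inject some into a wet sponge at 37 °C overnight, and check for struvite by X-ray diffraction after three days. The paste hardens only as water replaces glycerol, so the bones will also need to stay warm and wet.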